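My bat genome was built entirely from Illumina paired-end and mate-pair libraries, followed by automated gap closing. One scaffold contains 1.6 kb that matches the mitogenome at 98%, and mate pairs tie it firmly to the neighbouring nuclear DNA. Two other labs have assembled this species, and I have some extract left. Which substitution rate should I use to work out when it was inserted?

Compare its identity across all three assemblies before choosing any rate. Locate the copies by their flanks and align them to one mitogenome concatenated twice. Mate pairs confirm placement, yet the interior may have been filled from true mitochondrial reads. That could turn 90% into 98% and understate the age roughly fivefold. The mechanism isn't proven, and matching identities would support your figure. If yours is several points higher, sequence a flank-anchored amplicon from your extract and date that. Without corroboration, report an unverified identity and a possibly much greater age.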